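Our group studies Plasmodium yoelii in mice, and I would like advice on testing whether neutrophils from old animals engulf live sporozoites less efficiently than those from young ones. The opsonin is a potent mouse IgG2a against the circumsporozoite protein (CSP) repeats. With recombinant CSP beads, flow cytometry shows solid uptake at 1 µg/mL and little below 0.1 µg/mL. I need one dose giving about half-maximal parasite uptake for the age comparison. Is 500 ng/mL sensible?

An uptake signal arises when enough antibody gathers on a particle to cluster a neutrophil's Fc receptors, so the dose required depends on the particle as well as the antibody. Sporozoites wear a dense, repetitive CSP coat, which may explain why they can be engulfed at a few ng/mL when coupled beads need around a microgram per mL. At 500 ng/mL you could already be on the plateau, hiding an age difference, and some antibodies begin killing parasites directly at such doses.

First titrate with neutrophils from young mice, using fivefold steps from 125 down to 0.04 ng/mL and a well without antibody. Hold volume and sporozoite number constant, since parasites can deplete such dilute antibody. If all doses give similarly high uptake, go down again. If the response is still growing at 125 ng/mL, add higher doses and check survival without neutrophils. Then sample closely around the midpoint to choose your working dose.

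Support for this range is narrow and comes from human IgG1, so your pilot must confirm it for mouse reagents.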